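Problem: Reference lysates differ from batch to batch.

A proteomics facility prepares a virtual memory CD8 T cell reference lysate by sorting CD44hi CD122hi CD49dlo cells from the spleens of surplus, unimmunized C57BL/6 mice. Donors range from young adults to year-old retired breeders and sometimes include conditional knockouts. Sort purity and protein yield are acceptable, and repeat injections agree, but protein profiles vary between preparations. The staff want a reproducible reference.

Add the Ly49 antibody 14B11 to the sort, and make the reference only from Ly49− cells within the existing gate. That gate also admits Ly49+ CD8 Tregs, which, unlike virtual memory cells, peak in midlife and seem not to require T-bet. Their contribution therefore shifts with donor age and genotype, even when sort purity looks good.

Standardize the donors, collect the two fractions separately, and log each mouse's Ly49+ share. This behavior has not been seen everywhere, so check for Helios enrichment in the Ly49+ fraction and test whether Ly49− batches agree better.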